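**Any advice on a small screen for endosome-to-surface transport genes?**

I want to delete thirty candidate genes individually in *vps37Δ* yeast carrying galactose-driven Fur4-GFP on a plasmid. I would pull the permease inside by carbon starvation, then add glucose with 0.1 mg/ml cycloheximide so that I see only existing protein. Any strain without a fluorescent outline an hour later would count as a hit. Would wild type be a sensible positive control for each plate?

Take the cycloheximide out first, or even your parent strain will score as a hit. People generally expect recycling to carry on without translation, but adding that dose at refeeding leaves no detectable return of Fur4-GFP in *vps37Δ*. The mechanism hasn't been worked out. Your screen would have no recovery for a deletion to abolish.

Your promoter already lets you follow existing protein:

1. Express Fur4-GFP in galactose for 90 minutes.
2. Add glucose for 20 minutes to switch expression off.
3. Move the cells to carbon-free medium for 60 minutes.
4. Give glucose back, and track the outline and uracil uptake for an hour.

In the parent, the outline comes back and uptake climbs. Wild type shows no return, so it can't be the positive control, although it is useful for spotting leftover synthesis.

Seeing Fur4 leave the surface normally in cycloheximide wouldn't rescue the original design, because that doesn't show it can come back. Run the screen drug-free, put the *vps37Δ* parent on every plate, and follow up deletions that recover less than it does.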